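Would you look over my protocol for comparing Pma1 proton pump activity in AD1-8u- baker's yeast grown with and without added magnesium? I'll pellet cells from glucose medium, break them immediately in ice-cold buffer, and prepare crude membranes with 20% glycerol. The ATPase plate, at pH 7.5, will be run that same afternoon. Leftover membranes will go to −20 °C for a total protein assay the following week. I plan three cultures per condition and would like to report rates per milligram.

A hasty verdict would see this strain, an ice bucket and a −20 °C freezer, and wrongly write off your rates as too low. Pma1 does become undetectable at pH 7.5 in crude AD1-8u- membranes when the cells are starved for an hour in ice-cold water and the membranes are then stored at −20 °C. Your cells go directly from medium to lysis, however, and your activity measurement is over before anything is frozen. The stored portion is only for total protein, which needs no working enzyme.

Your protocol can run as written.

1. Harvest the cultures at matching densities and prepare membranes from both conditions side by side.

2. Load a volume expected to contain 3–10 µg of protein per well. Record that volume, since the exact concentration will come later.

3. For each preparation, set up replicates with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and the two together. Include phosphate standards and blanks containing ATP without membranes.

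4. Incubate for 60 minutes at 30 °C, stop the reactions and develop the colour. Use readings that lie within the standards.

5. Take the phosphate released with oligomycin and subtract that released with both inhibitors. This is a better estimate of Pma1 than vanadate sensitivity alone, because vanadate also blocks other enzymes, though oligomycin-resistant transporters can still add to it. Call any difference within replicate scatter undetectable.

6. Next week, thaw the leftovers, mix them thoroughly and measure protein against standards made in the same buffer.

7. Divide the nanomoles of phosphate from step 5 by 60 minutes and by the milligrams of protein in the well. Average the wells for each culture, then compare the three cultures with extra magnesium against the three without.

Keep your timetable, freeze the leftovers, and report the rates in nanomoles per minute per milligram.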